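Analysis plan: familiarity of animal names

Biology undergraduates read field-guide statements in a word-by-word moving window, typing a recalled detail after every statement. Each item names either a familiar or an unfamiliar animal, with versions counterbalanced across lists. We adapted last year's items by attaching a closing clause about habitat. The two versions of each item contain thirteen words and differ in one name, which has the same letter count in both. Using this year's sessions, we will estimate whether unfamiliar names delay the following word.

Attaching a clause can make even the earlier words substantially faster to read, which would bias a contrast between extended and unextended statements. Here both versions contain thirteen words, and last year's times do not enter the analysis, so no length adjustment is needed.

For the word after the name, we will fit log(RT) ~ familiarity + (1 | participant) + (1 | item), adding familiarity slopes where supported. Familiar names will be coded −0.5 and unfamiliar names +0.5. We will convert the coefficient b to a percentage delay, 100 × (exp(b) − 1), and give its confidence interval.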